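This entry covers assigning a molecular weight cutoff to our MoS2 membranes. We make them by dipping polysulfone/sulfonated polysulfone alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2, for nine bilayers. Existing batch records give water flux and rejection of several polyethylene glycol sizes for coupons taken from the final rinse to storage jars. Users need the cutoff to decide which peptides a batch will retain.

Most people would plot the recorded rejections against molecular weight and read off the 90% point. However, a coating that has never dried can partly peel in its jar, so that curve may reflect exposed support. Secure the film first.

1. Coat fresh coupons and, after the last rinse, give them 10 minutes at 60 °C before they enter storage water. This step matters most, and probably works by drawing film and support closer together.
2. Stop there, because a fully dehydrated support loses its permeability. Brief drying costs roughly a fifth with our nanosheet polycation, and more with free PDDA.
3. Soak them beside undried coupons and look for brown flakes or bare areas. The adhesion evidence is only visual and covers one support and drying condition, so confirm it locally.
4. Measure steady-state rejection, 1 − (permeate concentration/feed concentration), before and after storage. Good flux cannot establish coverage, since bare patches also pass water.
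5. Interpolate the molecular weight at 90% rejection using coupons that stayed covered and stable, so that the cutoff describes the coating.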